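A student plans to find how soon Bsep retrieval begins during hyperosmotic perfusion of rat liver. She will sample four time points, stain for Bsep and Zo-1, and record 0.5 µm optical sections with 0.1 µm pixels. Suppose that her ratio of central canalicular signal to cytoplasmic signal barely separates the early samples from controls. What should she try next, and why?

Model answer: Her numerator comes from a tiny volume in a region of mixed contents. When such a volume is sometimes occupied and sometimes vacant, differences in occupancy compete with differences in concentration, and small effects are lost first.

The canalicular center may contain microvilli or lumen, which probably explains why it distinguishes groups relatively poorly. She could therefore place the onset of retrieval too late.

She should reanalyze the same images with windows on the tight junctions, ignoring the center. Profiles should be chosen solely for their Zo-1 trace, with peak heights within 15% and a valley under 20% of the lower peak. Bsep is summed on both sides in M (0.5 µm on each peak), N (the next 0.5 µm outward) and F (1 µm of deeper cytoplasm). After checking that known retrieval lowers M/(N + F), she should compare that ratio across times, with livers as replicates.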